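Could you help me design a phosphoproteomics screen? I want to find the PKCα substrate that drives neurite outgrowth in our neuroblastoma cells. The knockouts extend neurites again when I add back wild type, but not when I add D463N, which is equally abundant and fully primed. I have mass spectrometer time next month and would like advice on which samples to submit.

First establish that there is a substrate to find. Despite its priming, D463N has over 1,000-fold lower ATP affinity than wild type and may have lost a non-catalytic role. Repeat the outgrowth assay at matched levels, adding D463H, which is also inactive but often imitates or surpasses wild type. Experience differs among labs, so titrate ATP binding and check both mutants' PMA-induced turnover yourself.

If D463H restores neurites at endogenous levels without overshooting, screen for binding partners instead. If both fail and one is regulated normally, submit that mutant, wild type and empty vector for phosphoproteomics.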